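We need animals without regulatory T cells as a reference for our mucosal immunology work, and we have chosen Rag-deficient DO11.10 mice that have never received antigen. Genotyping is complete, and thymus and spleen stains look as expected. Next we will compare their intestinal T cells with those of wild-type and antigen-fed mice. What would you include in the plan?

Treat their intestinal Treg level as unknown until you have measured it. An empty thymus and a nearly empty spleen can coexist with a gut Foxp3+ frequency above wild type, which is itself around 10–30% of lamina propria CD4+ cells. Cross-reactivity with food or microbes is the likely explanation. Experience varies among facilities, so test your own animals first.

Prepare each intestinal compartment separately from untreated transgenic and wild-type mice. Stain for CD4, Foxp3 and the transgenic receptor with KJ1-26, and report numbers as well as frequencies. Do not use transgenic gut as the negative sample for setting your Foxp3 gate, because you could exclude real cells.

Run this survey on both chow and a purified casein diet, ideally introduced before weaning. A population that bears the receptor, is missing from thymus and shrinks on purified food fits a real peripheral background. Thymic-looking Helios, Neuropilin-1 or demethylation results would not overturn that interpretation.

Wherever you find these cells, stop calling that tissue Treg-free. Compare fed mice against the measured baseline for the same tissue and base diet.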